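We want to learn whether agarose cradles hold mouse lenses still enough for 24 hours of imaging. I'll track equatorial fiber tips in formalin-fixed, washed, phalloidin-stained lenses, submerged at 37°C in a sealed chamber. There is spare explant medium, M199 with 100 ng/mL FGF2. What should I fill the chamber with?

Evaporation would be the usual concern overnight, but the chamber is sealed.

What catches my eye is a differentiation-strength signal around tissue that is supposed to keep its shape. Responsive cells can remodel under such a dose. Living mouse lenses need only about 1 ng/mL FGF2, and at 5–25 ng/mL their tips lose protrusions and pack more tightly, which could shift my landmarks and look like drift.

That response requires working receptors, signalling and actin turnover, however. These lenses will have been fixed before they ever meet the medium, so FGF2 cannot make them remodel at any concentration.

The spare medium will do. I'll fill the chamber with it, let the temperature settle, and track the tips as planned.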